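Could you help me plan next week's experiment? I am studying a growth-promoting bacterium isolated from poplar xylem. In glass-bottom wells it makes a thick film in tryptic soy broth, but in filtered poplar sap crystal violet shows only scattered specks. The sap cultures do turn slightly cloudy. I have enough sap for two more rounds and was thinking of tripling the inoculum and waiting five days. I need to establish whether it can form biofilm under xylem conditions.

Your sap turns cloudy while the glass stays clean, which suggests cells are growing without sticking. You have supplied the tree's fluid but left out its cellulose-rich vessel wall, and that can make a capable colonizer look negative. Spend your next round on the surface before raising the inoculum or waiting longer.

1. Make a wall mimic by dissolving sodium carboxymethyl cellulose at 10 mg/mL in 0.1 M MES, pH 5.5. Add one-third volume of ethanol and one molar equivalent of DMTMM. After 15 minutes, add 0.7 equivalents of dopamine hydrochloride as the anchor. Stir for a day at room temperature in the dark.

2. Dialyze for two days against 1% NaCl and three against water, then freeze-dry and keep at −20°C. Check against dopamine standards at 280 nm, aiming for about 2.5 groups per 100 glucose units.

3. Prepare 0, 5, 10 and 20 mg/mL in water, adding 20 µL of 1 M NaOH per mL. Cover the glass overnight at 37°C, rinse three times and confirm the layer by Calcofluor White fluorescence.

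4. Run every coating with sap and broth, starting at OD600 0.1, for 24 hours at 28°C. Give each combination a cell-free blank, because the negative polymer may hold the positive dye. Record final growth so you can recognize starvation.

5. Empty the wells, apply 1% crystal violet for 25 minutes and wash three times. Photograph at least ten fields per condition and calculate the stained fraction of the area.

6. Pick the coating that best separates cultures from blanks, and use your remaining sap to repeat with independent cultures.

Coverage could rise severalfold, although support is limited and your isolate may differ. An improvement might also come from wettability or dopamine, so avoid claiming specific cellulose binding. Remember too that your wells lack the tree's flow.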